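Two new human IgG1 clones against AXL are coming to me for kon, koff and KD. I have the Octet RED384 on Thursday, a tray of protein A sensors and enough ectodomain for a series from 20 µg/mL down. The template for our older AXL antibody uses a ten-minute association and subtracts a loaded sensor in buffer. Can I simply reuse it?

The older antibody can't vouch for these, since clones with the same subclass and target can behave differently. AXL is also among the antigens known to hasten the release of some captured binders from protein A. My reference would never see AXL, so I'd subtract too little. At ten minutes I might be admiring an apparent equilibrium that would later turn downhill.

I'll spend Thursday's first two hours on one long association. Each clone needs three equally loaded sensors, going into 20 µg/mL AXL, an unrelated protein and buffer. I also need an unrelated IgG1, loaded to match, in AXL.

I'll look at raw slopes. If just the clone in AXL descends faster than its buffer partner, I'll call it affected, and ending up beneath that partner will confirm release.

Trimming the association and diluting the AXL might only disguise the problem, so I'll bring amine-reactive sensors. They don't guarantee truer constants, but they take Fc binding out of the attachment. A passing clone gets the old template, and an affected one gets coupled covalently, with a repeat long association to verify that the descent is gone.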